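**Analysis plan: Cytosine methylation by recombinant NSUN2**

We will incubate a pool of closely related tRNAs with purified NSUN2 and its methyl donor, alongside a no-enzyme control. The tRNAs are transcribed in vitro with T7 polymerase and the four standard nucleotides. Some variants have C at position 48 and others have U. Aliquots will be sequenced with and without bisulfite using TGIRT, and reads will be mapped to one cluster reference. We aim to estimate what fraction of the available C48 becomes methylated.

We will use the ordinary dilution correction. That correction fails in cellular tRNA when U-encoding members carry a modification, such as acp3U in the D-loop, that TGIRT reads as C. Our substrates are made from standard nucleotides and exposed only to a cytosine methyltransferase, so they contain no such uridine. The U48 variants will read as T and simply dilute the signal.

1. We will confirm the encoded base at position 48 from each variant's template and apply the same quality filters to all libraries.

2. We will estimate f, the share of transcripts carrying C48, from the unconverted aliquot. Measuring it there accounts for unequal transcription yields and recovery, which the intended mixing ratio would miss.

3. We will calculate pooled retention, R = C/(C+T), at position 48 in each bisulfite library and report its coverage.

4. We will estimate the conversion-resistant fraction as m = R/f. The general relation is R ≈ f·m + (1−f)·e, where e is the rate at which U reads as C. Here e amounts to ordinary sequencing error, so the second term is negligible. No modified-uridine background or AlkB comparison is needed.

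5. We will apply the same calculation to the no-enzyme control, which measures cytosines that escape conversion without being methylated. Methylation will be called when enzyme-treated reactions consistently exceed this control, and both values will be shown.

6. We will inspect neighbouring cytosines for runs of retention that also appear in the control, since these indicate incomplete conversion of structured RNA. Affected reactions will be repeated with stronger denaturation. Any retention at the 5′ end will be checked against the trimming of leading Ts.

Position 48 is an established NSUN2 target. Enzyme-dependent retention there will therefore be reported as m5C, expressed as a fraction of C48-containing transcripts, with its variation across independent reactions.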